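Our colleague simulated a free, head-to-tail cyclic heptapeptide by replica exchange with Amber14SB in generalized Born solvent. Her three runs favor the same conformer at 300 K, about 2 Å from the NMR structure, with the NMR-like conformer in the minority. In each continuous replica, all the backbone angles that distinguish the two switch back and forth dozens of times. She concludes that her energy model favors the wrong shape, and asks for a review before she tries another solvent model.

Swapping the solvent model is the natural first experiment, and here it is a sound one.

It would be premature if the runs agreed only because they were stuck in the same place. That can happen in small rings, where leaving a basin may require neighboring ψ angles to flip together. The sign is that the distinguishing angles never change, or change in one direction only, and the response would be a hotter ladder or another sampler.

Her replicas pass repeatedly between the two conformers in both directions. The simulation finds the experimental shape, leaves it and finds it again, yet still prefers the other at 300 K. That is an equilibrium preference of the model, and she has read it correctly.

She should go ahead. She can keep Amber14SB and the temperature range fixed, change the solvent, and compare the two conformers' populations at 300 K. If the balance moves toward the NMR structure, the solvent treatment contributed. If it does not, the peptide force field is the next thing to vary.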